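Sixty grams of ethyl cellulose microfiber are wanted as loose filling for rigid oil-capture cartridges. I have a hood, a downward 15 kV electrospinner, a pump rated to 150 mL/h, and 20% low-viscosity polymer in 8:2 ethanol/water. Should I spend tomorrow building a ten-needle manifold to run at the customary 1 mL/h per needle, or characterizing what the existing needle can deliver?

Mat strength is the obvious worry, but the rigid cartridges will bear the load. What matters more is that the manifold takes a customary speed to be near the maximum. Customs like that tend to form where people first meet trouble and turn back, leaving everything beyond it unexplored.

For this solution, trouble comes near 10 mL/h. If I accept that boundary, ten needles will make about 2 g/h at best, and I will spend thirty hours tending tips that keep drying shut.

As it happens, one plain needle spins this mixture stably at 100–150 mL/h, probably because liquid leaves too quickly to dry there. The cone pulls inside, and the fibers arrive porous, free of beads and more even than slow-spun ones. At about 25 g/h, the top rate would fill the order in an afternoon.

I will take the second course, stepping through 1, 10, 30, 60, 100 and 150 mL/h however ugly the middle looks. After checking that the pump holds the back pressure and imaging the dried samples, I will adopt the fastest rate that reliably gives a steady jet and separate, unbeaded fibers.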